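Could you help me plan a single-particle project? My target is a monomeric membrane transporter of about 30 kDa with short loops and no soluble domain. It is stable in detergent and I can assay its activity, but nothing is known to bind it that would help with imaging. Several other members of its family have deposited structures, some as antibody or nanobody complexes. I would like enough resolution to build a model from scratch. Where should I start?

Search those family structures for a nanobody bound mainly to a single short loop. The relative's function and location can differ from your protein's. Moving that epitope onto your target can give a firmer handle than the customary BRIL fusion, whose junctions may flex enough to erase side-chain detail.

If your corresponding loop is of similar length, poorly conserved and safe to mutate, overlay the structures and replace the entire epitope segment. Join it where the backbones match, in helical register, without linkers. Copy over adjacent residues that hold the loop or meet the nanobody.

Next, give the nanobody the framework residues that the universal Fab, NabFab, recognizes, using TC-Nb4 as the template and leaving antigen contacts alone. Combine chimera, nanobody, NabFab and the anti-Fab elbow nanobody, and confirm that they elute together.

Support comes from one carrier-fold protein, and other folds are less certain. Test expression and activity against wild type, assess pilot maps by your transporter's helices, and treat the graft as non-native. If no single-loop binder exists, or your loop is functionally important, use BRIL.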